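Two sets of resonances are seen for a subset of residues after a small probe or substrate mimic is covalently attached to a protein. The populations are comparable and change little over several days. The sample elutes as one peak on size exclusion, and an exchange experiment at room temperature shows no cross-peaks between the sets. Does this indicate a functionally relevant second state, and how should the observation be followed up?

Not on this evidence. Two chemically different species are more likely, and size exclusion would rarely separate them. The absence of cross-peaks only shows that any exchange is too slow to detect, typically below about 0.1 per second.

I would start with intact LC-MS and an overlay on the unmodified protein's spectrum, then consider these causes in order:

1. Modification may be incomplete. One set will match the unmodified protein, with a corresponding mass. Repeat the reaction with fresh reagent or purify the conjugate.
2. The attachment may have produced isomers of identical mass. This becomes the leading suspect with a racemic probe or a maleimide, which forms diastereomers. Use a single stereoisomer or chemistry that creates no stereocentre.
3. The adduct may have reacted further during preparation. Look for an extra 18 Da from hydrolysis, 16 Da from oxidation or a second probe, and try shorter, milder labelling.
4. There may be two very slowly interconverting conformers, such as proline isomers. Repeat the exchange experiment 10 to 15 °C warmer, with mixing times up to about a second, and look for reversible population changes. On a phosphopantetheine arm, the probe itself can create two states, perhaps by docking on the protein in two ways. If yours is the diamagnetic spin-label analogue ATSL, try ascorbate-reduced MTSL instead and check for single peaks.

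The most decisive test is to enrich one form, perhaps by ion exchange, and see whether the original ratio returns. If it does, test functional relevance by asking whether a binding partner or mutation shifts the populations in step with activity, ideally using a second attachment chemistry too.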